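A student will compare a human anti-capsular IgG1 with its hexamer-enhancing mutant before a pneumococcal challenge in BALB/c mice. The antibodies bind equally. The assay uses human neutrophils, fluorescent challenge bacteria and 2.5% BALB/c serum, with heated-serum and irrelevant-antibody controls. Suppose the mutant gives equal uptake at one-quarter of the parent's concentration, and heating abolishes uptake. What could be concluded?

Model answer: A difference in capsule coating is the obvious alternative explanation, but equal binding excludes it. The result is also being carried from a dish to an animal, and an advantage that depends on host proteins may change if their species changes along the way. Thus a wild-type IgG1 can seem almost useless in human serum yet promote uptake in mouse serum and protect mice, probably because the complement differs.

That distortion requires a change of complement source, and here the serum comes from the recipient strain. The parent has already been given the complement it will meet.

The straightforward reading therefore stands: the mutant is about four times as potent at promoting complement-dependent uptake in this assay. The student should report that ratio and take the mutant into the planned challenge beside its parent, where bacteremia and survival will measure protection itself.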